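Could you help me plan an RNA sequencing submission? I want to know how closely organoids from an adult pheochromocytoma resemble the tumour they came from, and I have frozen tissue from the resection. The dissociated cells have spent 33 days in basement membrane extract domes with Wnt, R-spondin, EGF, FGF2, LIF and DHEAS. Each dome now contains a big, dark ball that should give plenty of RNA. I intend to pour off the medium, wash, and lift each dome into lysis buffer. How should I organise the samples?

Decide what goes into each tube first, because your plan may sequence the wrong structure. That ball is probably the dense cluster left when a web of mesenchymal-looking cells contracts. Organoids in such cultures can arise on the surrounding floor from roughly the second week, where your wash could remove them.

1. Before touching the medium, take a 4× mosaic of each entire well, including the dome's depth. Examine anything you find at 10× or 20×.
2. Keep the medium, rinse the floor gently, and combine these as the outside organoid sample.
3. Only then dissolve the dome. Pick the dense cluster into its own tube, and keep any inside organoid-like structures apart too.
4. Image the empty well and reconcile your collection with the mosaic.
5. Compare each fraction with the tumour separately, reserving material for synaptophysin, chromogranin A, SOX10 and nestin staining.

Similar markers do not make the cluster an organoid, and its role is unknown. Expect weaker chromaffin markers in culture. Experience with these cultures is limited, so let your images confirm where yours grew.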